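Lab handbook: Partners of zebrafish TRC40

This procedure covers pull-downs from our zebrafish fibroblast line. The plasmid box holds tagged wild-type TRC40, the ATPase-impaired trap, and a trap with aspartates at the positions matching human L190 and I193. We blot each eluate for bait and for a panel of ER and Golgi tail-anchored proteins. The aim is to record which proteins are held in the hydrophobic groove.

Bands arise because the trap holds clients it cannot release. Aspartates in its groove expel ordinary clients but may accommodate others, so a persistent band does not establish binding elsewhere.

1. Flag central transmembrane histidines first, because human golgins carrying one stay bound to the aspartate mutant. Ignore backup pathways, which say little about how a protein binds.
2. Make a trap with lysines at both groove positions, because reversing the charge can expose groove binding that aspartates hide. Include empty vector to measure background.
3. Immunoprecipitate from ultracentrifuged cytosol without detergent or crosslinker, to preserve native soluble complexes.
4. Divide client by bait and compare with the plain trap, because expression varies. Record increases too.
5. Score both mutants together, because retention by one is ambiguous. Loss with aspartates supports ordinary groove binding. Loss only with lysines suggests charge-sensitive groove binding. Retention with both suggests another mode.
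6. Mutate any flagged histidine and repeat, because the charge explanation is unproven and comes from a few human proteins.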